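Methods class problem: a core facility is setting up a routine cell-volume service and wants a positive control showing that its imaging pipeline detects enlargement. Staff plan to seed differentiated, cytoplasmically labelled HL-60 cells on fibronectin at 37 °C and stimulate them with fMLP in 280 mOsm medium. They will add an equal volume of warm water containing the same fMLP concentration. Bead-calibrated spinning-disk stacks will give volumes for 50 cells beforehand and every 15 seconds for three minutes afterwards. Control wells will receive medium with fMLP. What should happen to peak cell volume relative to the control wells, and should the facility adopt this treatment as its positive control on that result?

Adding an equal volume of water lowers the medium from 280 to 140 mOsm. An ideal osmometer would double its osmotically active volume. If roughly 30% of the cell is taken as inactive, total volume would approach 1.7 times its starting value. That prediction requires enough spare membrane, rapid water entry and little solute loss during the measurement.

A 70% volume increase needs only about 40% more surface for a sphere, which the folds of a neutrophil-like cell can supply, so widespread lysis is unlikely. Water entry in a cell this small takes seconds to tens of seconds. Regulatory volume decrease, through loss of potassium and chloride, generally develops over minutes. It may trim the peak, but stacks every 15 seconds for three minutes should catch the swelling before much recovery occurs.

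Stimulation is a possible complication, because fMLP itself enlarges these cells through sodium-proton exchange. That effect is of the order of 10–20%, however, and occurs in the control wells too. It is also far too small to exhaust the capacity to swell. The added water contains fMLP and is warm, so neither agonist concentration nor temperature changes, while the control addition accounts for the disturbance of pipetting.

The measurement must also follow volume through changes in shape. Cells on fibronectin may round up and shrink in footprint as they swell, but calibrated three-dimensional stacks allow for this, and spinning-disk acquisition is fast enough to limit motion error. Dilution will dim the cytoplasmic label by less than half, which a working pipeline should tolerate. With 50 cells measured before and after, segmentation noise should be small beside the expected change.

Peak volume should therefore clearly exceed that in control wells, probably by several tens of percent, before partly recovering. On that result, the facility should adopt the treatment as planned, with little risk of a misleading positive control.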